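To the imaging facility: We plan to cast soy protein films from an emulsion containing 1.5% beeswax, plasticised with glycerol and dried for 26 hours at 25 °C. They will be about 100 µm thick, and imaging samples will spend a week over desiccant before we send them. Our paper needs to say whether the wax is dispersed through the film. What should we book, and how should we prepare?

Thanks for asking early. Moisture is the usual concern with protein samples, should they need to go under vacuum, but your week of desiccation covers that.

The harder matter is that you want a map of composition, and our routine picture, SEM of a metal-coated freeze fracture, mainly records shape. Two materials that adjoin closely and break along one plane can pass for a single solid, while rounded inclusions stand out. Such a picture favours whatever is present as particles.

In your film, beeswax globules would be conspicuous, but wax that gathered at the faces during 26 hours of drying might merge into the protein, and you would wrongly report full dispersion. This is probably why slowly dried pea protein–candelilla films can show globules and no layers by SEM despite having wax-rich bands on both top and bottom. The evidence comes from that one system, so for yours it is a suspicion to test.

Please stain the beeswax with Sudan III before emulsifying, then cast as planned, along with a wax-free film. Book the differential interference contrast microscope to view cross-sections at about 200×. We will look for coloured bands at both faces, using the wax-free film to recognise optical edge effects. Then book SEM of the air side and underside separately, at 1000–2500×, allowing time for several fields because wax coverage can be patchy.

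If bands accompany internal globules, report a partly stratified film with some dispersed wax. Write "dispersed" only if the dye runs through the thickness and both surfaces agree.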